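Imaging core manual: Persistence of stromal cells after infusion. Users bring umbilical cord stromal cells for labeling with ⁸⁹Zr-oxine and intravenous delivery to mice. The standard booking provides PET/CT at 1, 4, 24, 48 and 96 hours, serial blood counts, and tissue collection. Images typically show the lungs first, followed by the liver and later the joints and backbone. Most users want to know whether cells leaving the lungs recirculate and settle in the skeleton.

These images arise because oxine carries zirconium into cells, which are then trapped in the lungs. Many die and spill the metal, which travels through blood and binds bone. That sequence mimics migration. Control injections of dead cells or free isotope can identify it, but only clearing the metal reduces it.

1. Obtain approval for repeated injections, and review suitability. Renal impairment or sensitivity to iron depletion may preclude chelation, and its value with covalent surface labels is unknown.
2. Check the cells first. Label retention should be the same in chelator as in buffer, at 30 minutes and after longer exposure. A detergent-lysed sample confirms that you can detect release.
3. Select the drug by isotope. Zirconium calls for deferoxamine, 50 mg/kg intramuscularly, because oral absorption is poor. Gallium-68 is better cleared by deferiprone, 26 mg/kg by gavage.
4. **Dose half an hour before the cells, then three times every day until scanning ends**, switching legs each time. Success depends chiefly on this step, since metal leaks continuously and must be caught before reaching bone.
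5. Withhold chelator from one cell-injected group to estimate removable background. The groups should look similar through four hours. Afterward, untreated bone brightens, whereas treated bone fades from about day one. Lung curves should overlap, and other organs may be somewhat dimmer with treatment.
6. Add free-radiometal groups with and without the drug, because a fraction escapes clearance.
7. Convert donor-specific blood qPCR to percent injected dose per gram: 100 × cells per gram ÷ cells injected. Divide the area under the activity curve by that under the qPCR curve, aiming for about one. A high correlation cannot exclude severalfold inflation.
8. Flush the marrow and count it apart from the shaft. Genuine homing should remain after treatment.

Remaining activity can include phagocytosed debris. Experience covers few mice and only several days, with qPCR confirmation restricted to blood, so pilot the tolerability of longer courses of these unoptimized doses.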